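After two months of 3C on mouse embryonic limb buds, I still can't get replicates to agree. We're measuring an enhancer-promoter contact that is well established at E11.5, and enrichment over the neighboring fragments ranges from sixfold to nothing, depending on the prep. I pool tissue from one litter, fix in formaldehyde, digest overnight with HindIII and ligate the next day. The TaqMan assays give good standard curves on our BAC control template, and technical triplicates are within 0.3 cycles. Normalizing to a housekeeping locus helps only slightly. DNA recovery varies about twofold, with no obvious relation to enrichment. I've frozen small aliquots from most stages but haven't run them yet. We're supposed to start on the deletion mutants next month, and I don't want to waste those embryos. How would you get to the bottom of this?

My best bet is variable digestion, caused by differences in dissociation and fixation. Your qPCR looks sound, so run the frozen aliquots from your two best and two worst preps before using more embryos.

1. Reverse the crosslinks, purify the DNA, and run undigested, digested and ligated samples on a 0.8% gel. Expect a tight high band, a smear, and a shift back upward, respectively.

2. Measure digestion by qPCR across the HindIII sites at your promoter and enhancer, normalized to an amplicon without a site and to undigested DNA. Aim for at least 80% cutting. If the bad preps fall short, clumps are the usual reason. Dissociate the buds, pass them through a 40 µm strainer, and fix in fresh 2% formaldehyde for exactly 10 minutes at room temperature. Treat nuclei with 0.3% SDS, quench with about 2% Triton, and digest with 400 units while shaking, adding more enzyme in the morning.

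3. If digestion is good but the smear doesn't shift back, fix the ligation. Use single-use buffer aliquots to protect the ATP, and wash the nuclei to remove SDS before ligating.

4. If undigested DNA is smeared, suspect degradation during collection. Dissect in cold PBS and fix in smaller batches.

5. If everything passes, look at the tissue. E11.5 litters can differ by half a day, hindlimbs lag behind forelimbs, and extra flank dilutes the signal. Stage by somites or limb shape and pool one limb type. Underfixation can also erase contacts while giving excellent gels, so standardize fixation regardless.

Next, split one wild-type pool into three independent preps. If those agree, confirm with two more litters, including a positive control contact such as Ercc3.

The mutant collections needn't wait for all this. Once fixation is settled, fix each embryo's buds separately, store the pellets at -80°C, and pool by genotype and stage when the assay is reliable.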